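A cell biologist would naturally assume that disabling a sorting factor must slow export from the Golgi, the cell's dispatch centre. Yet cargo can leave on time through apparently unsorted tubules, making the factor look unnecessary.

Likewise, bacteria engineered to insert phosphoserine at a stop codon can yield plenty of protein when insertion fails. In strains lacking the relevant termination factor, ordinary amino acids fill the gap. Both totals conceal a substitute process.

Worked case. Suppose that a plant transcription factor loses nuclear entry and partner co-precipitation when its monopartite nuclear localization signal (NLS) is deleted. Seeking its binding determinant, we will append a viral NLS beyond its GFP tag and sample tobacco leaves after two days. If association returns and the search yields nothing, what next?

Here too, an endpoint could survive through substitution. Precipitated partner corresponds to exported cargo or finished protein, and the viral signal to the tubules or ordinary amino acids. If one basic patch can bind in place of another, we would wrongly dismiss the native motif. For this plant protein, that is only a suspicion.

Still, rescue cannot prove that the motif merely directs import, however distant the added signal. Since we supplied the possible substitute, we should design it out. Importin tolerates changes at the third residue of the four-residue core, so put alanine there and, separately, a milder replacement, adding no NLS. Image the leaves and repeat the precipitation beside wild type and the deletion. A mutant that stays nuclear but loses its partner reveals a role beyond transport.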